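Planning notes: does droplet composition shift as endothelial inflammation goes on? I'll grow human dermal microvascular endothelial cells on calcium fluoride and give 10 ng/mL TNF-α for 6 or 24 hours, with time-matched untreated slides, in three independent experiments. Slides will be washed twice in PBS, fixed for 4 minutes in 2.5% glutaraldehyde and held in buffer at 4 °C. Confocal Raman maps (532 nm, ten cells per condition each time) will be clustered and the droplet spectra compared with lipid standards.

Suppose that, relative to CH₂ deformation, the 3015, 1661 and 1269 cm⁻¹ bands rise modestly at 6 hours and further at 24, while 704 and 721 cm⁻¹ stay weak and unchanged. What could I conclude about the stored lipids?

The bands at 3015, 1661 and 1269 cm⁻¹ arise from =C–H stretching, cis C=C stretching and =C–H deformation. Their joint rise against CH₂ deformation is the expected signature of more double bonds per acyl chain, provided nothing else differs systematically between the spectra.

Glutaraldehyde reacts with amines in proteins, phosphatidylethanolamine and phosphatidylserine, and its products can contribute near 1661 cm⁻¹. Identical fixation would not guarantee cancellation if TNF-α changed the amount of reactive material, and the standards are unfixed. However, droplet cores consist mainly of triacylglycerols and sterol esters, which have no amines, while the phospholipid coat is a tiny fraction of their volume. To explain the result, adducts from a four-minute fixation would have to mimic all three bands and increase with TNF-α exposure. That is implausible.

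Droplet size is another difference that might not cancel. Small droplets in untreated cells share more of the focal volume with cytoplasm, whose amide I and III bands overlap 1661 and 1269 cm⁻¹. Yet if inflammation enlarges the droplets, that protein contribution should fall, tending to lower these two ratios. Extra protein, conversely, would not explain the rise at 3015 cm⁻¹. The agreement of all three bands therefore argues against mixing as the cause, and the phenylalanine band near 1004 cm⁻¹ offers a check within the existing maps.

The stored lipids can reasonably be concluded to become more unsaturated on average with TNF-α exposure, modestly at 6 hours and further at 24, relative to time-matched controls. The weak, unchanged 704 and 721 cm⁻¹ bands indicate no detectable enrichment in cholesterol or its esters, or in choline phospholipids, consistent with droplets dominated by increasingly unsaturated triacylglycerols. Standards measured with the same settings can give an approximate mean number of double bonds per chain, but cannot identify a particular fatty acid such as arachidonate.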